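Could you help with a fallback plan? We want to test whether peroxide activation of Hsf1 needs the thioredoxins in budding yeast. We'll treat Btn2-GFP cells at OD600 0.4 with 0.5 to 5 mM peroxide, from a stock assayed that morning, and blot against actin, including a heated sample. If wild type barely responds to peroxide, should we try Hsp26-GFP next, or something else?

Stale peroxide is the usual suspect, but assaying the stock that day rules it out. I would look instead at your reliance on one class of sensor, whose credentials come from another treatment. When treatments act on a shared regulator through separate pathways, each may engage only some of its targets. A backup of the same class can then repeat the first one's omission and look like independent evidence.

Your two tagged proteins could do just that. Two flat blots would persuade you that peroxide leaves Hsf1 alone, and the thioredoxin question would go unanswered.

Both Btn2-GFP and Hsp26-GFP can respond to heat and glucose starvation yet hardly to peroxide alone. A synthetic heat shock element driving lacZ (HSE-lacZ) can show the opposite gap, detecting heat and peroxide but little starvation. Different promoter preferences are probably involved, though experience varies between labs and you should verify the split in your strain.

So build HSE-lacZ next, and run it beside the tagged strains through your titration at several times, including 3 mM for 30 minutes. Measure β-galactosidase per milligram of protein, relative to matched mocks. If lacZ alone rises reproducibly, don't require a blot to back it up. Check that mutating its elements removes the rise, then score your deletions with it, using a second stress to show that the reporter still functions in each.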